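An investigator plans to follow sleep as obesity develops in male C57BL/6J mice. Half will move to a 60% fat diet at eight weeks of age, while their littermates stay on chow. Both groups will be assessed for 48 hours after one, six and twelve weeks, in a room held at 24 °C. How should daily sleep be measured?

Ageing might seem to confound the time course, but the littermate controls age equally.

The harder problem is that the treatment carries its subjects out of the class for which the standard shortcut was devised. Such a shortcut retains the original class's characteristics and tends to understate departures from them. In cell culture, experience with human serum leads people to overrate one transporter's contribution to cholesterol release into mouse serum, possibly because the sera differ in composition.

Here the shortcut is to count 40 seconds without an infrared beam break as sleep. It would serve the controls reasonably well, but could make the fattening mice appear to sleep like them, and the investigator would miss the change being sought. Whether body width is responsible has not been tested.

Sleep should therefore be measured by EEG/EMG at every time point. Beam scoring can cancel obese mice's one to two additional daily hours, and cutoffs of 20, 30 and 50 seconds also disagree with EEG. Even the first week needs direct recording, because sleep can already reach obese levels while activity remains much higher than in obese mice. Provide bedding and nesting material, and verify normal weight gain. Analyse sleep against both current weight and percentage weight change, and report any beam breaks as locomotor activity.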